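Whole-mount RNA staining is supposed to show where a gene is active. In tadpole tails, it works well on the notochord, a dense supporting rod, just after a cut has opened it. Once wound tissue closes the end, reagents enter poorly, and RNA that is present can go unseen.

Spraying sterile, hormone-deficient plants is supposed to reveal which compounds restore fertility. Yet even the active hormone, JA-Ile, can fail, possibly because it never reaches the anthers within closed buds. Both methods depend on a delivery step that is easily taken for granted.

**Exercise**

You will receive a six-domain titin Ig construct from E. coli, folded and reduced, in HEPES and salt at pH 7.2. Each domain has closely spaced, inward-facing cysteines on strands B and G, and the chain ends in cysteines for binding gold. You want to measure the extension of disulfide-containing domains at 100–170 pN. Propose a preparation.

**Solution**

"Inward-facing" tells us that the reacting groups lie within a closed structure. Anything applied from outside may then achieve little, however well it works on open material. The domain is our sealed rod or bud, and the oxidant our probe or spray. Hydrogen peroxide, the obvious choice, leaves these pairs mostly reduced even after days, probably because the fold keeps it out. Close spacing does not rescue the reaction, and you would mainly record the 26 nm steps of reduced domains.

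The comparison locates the difficulty, but the recipe has to be learned: copper allows most pairs to oxidize overnight without any deliberate opening of the protein. Keep out EDTA and reductants, add 1 mM CuCl₂ and 0.3% peroxide, and incubate aliquots at 4 °C and room temperature. Next morning, use 20 mM TCEP on ice for 30–60 minutes to reduce the exposed end cysteines while the buried bonds persist. Purify by size exclusion, and choose the temperature by the proportion of 6 nm steps, which mark the B–G bond.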